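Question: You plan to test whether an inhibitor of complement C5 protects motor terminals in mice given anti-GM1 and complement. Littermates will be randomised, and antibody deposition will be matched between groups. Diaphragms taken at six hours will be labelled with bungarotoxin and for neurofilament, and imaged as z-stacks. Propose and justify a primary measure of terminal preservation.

Model answer: Unequal antibody binding is the obvious worry, but deposition is to be matched. The remaining difficulty is that wholeness must be judged from a component after an interval in which breakdown can occur. Components often stay detectable apart from their original structure, which is then reported too often. Thus the T cell protein CD3 rubs off onto natural killer cells during contact, causing them to be mistaken for T cells.

Here the component is neurofilament, which at six hours after anti-GM1 injury can be fragmented without being lost. Intensity, coverage and positive-endplate counts would all credit damaged controls with surviving terminals, concealing any benefit of the inhibitor.

The primary measure should be the percentage of terminals with normal, continuous branching. With criteria fixed beforehand, a blinded observer selects at least 100 endplates per animal by bungarotoxin and checks each terminal through the stack. Disconnected pieces or puncta are scored as fragmented, and hence injured. Each animal contributes one value, calculated as 100 × normal / (normal + fragmented + absent).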